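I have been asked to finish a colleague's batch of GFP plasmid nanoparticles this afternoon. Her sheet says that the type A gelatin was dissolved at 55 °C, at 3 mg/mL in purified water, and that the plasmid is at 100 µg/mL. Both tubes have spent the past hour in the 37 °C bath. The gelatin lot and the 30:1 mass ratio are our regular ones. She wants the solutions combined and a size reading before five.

Is there any reason not to mix straight away? The 55 °C on her sheet makes me pause, because gelatin that is still that hot when it meets plasmid gives much bigger, less even particles. That happens when someone goes directly from dissolving to mixing. These tubes, though, have had an hour at 37 °C, which is ample for them to reach bath temperature. They are already where I want them, so I can carry on as she intended.

Equal volumes of her stocks give 3 mg of gelatin for every 0.1 mg of DNA, which confirms the 30:1. I will pipette the plasmid into the gelatin and vortex on the top setting for one minute. Since neither the lot nor the ratio has changed, I have no reason to reopen the formulation.

Then I will take the normal light scattering reading, hoping for 150–200 nm and a polydispersity index of about 0.2. I will send her both values and enter the mixing time on her sheet.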